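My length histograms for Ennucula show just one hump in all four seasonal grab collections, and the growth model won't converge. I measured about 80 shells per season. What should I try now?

I'd stop fitting growth to the histograms and get independent information on age. Nuculids such as Ennucula often grow slowly and recruit over long periods, so year classes merge into one hump and the model has no cohorts to follow.

1. Check what you have first. Plot the seasons on identical axes with bins of about 0.5 mm, and compare medians and lower percentiles. If neither shifts, there is little growth signal, and changing starting values won't supply it.

2. Look for missing juveniles. A sharp lower cutoff near the size your sieve retains suggests mesh loss, so examine any finer residues or use 0.25 to 0.3 mm next time. If the smallest shells are well above that size, recruitment may simply have been poor.

3. Try ageing 30 to 50 shells across the size range. Compare external rings with internal lines in resin-embedded sections or acetate peels, starting with ten to see whether they are readable. Your seasonal collections are useful here, because the increment beyond the last line should widen and reset once a year if the lines are annual. Younger shells show this best.

4. Fit a von Bertalanffy curve to length at age if the lines hold up. Include the smallest and largest animals, since the growth coefficient and asymptotic length trade off badly without them.

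5. If the lines are unreadable, mark live animals with calcein and recover them after six to twelve months in sediment enclosures. Laboratory trays at ambient temperature are easier, though growth may differ from that in the field.

Eighty shells per season is also thin for separating overlapping cohorts. Measuring 200 to 300 is worthwhile if you see a juvenile shoulder that moves, but more adults will probably just give you a smoother hump.

If none of this is feasible, report the size structure and say that growth could not be resolved. Forcing convergence by fixing parameters would mostly return your own assumptions.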